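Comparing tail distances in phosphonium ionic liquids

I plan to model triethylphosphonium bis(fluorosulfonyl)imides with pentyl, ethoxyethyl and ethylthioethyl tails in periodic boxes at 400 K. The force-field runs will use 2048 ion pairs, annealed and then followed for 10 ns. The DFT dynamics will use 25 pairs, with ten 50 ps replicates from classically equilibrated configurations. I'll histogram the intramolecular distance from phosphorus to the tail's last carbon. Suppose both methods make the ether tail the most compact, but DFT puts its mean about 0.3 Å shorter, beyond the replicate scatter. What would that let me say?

We have changed both the energy model and the box, so let's ask whether the box could supply 0.3 Å. At roughly 450–500 Å³ per ion pair, 25 pairs give us a cube about 22–23 Å across. The phosphorus-to-terminal-carbon distance is only about 4–7 Å, well under half that width, so a tail cannot reach its own image. Its shape depends mainly on torsions, attraction between the ether oxygen and the cationic head, and the nearest anions. The small box truncates longer-range ordering, but these short tails should not form large domains at 400 K.

If curled and extended forms differ by roughly 1–1.5 Å, our shift means moving some 20–30% of the population between them. That is a lot to ask of a box effect at comparable density, but it takes only around 3–4 kJ/mol in relative conformer energy, an ordinary disagreement between a force field and DFT.

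We should also consider whether 50 ps lets the tails forget their classical starting shapes. Relaxation may be incomplete, even with 250 tails sampled across the replicates. However, that memory would pull the DFT result towards the classical one, so it would tend to understate the gap. Comparing early and late portions of the existing runs would show any continuing drift.

We can therefore say that both methods support the ether tail being the most compact at 400 K, and that this DFT treatment favours compact ether conformations more than the force field does. The 0.3 Å is reasonably read as a real difference between the methods, with box size an unlikely explanation. The histograms will show whether it reflects more curled conformers or a tighter curl. Stronger attraction between oxygen and the head group is a plausible cause, although this distance alone cannot separate that from torsional preferences or establish which method is closer to the real liquid.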